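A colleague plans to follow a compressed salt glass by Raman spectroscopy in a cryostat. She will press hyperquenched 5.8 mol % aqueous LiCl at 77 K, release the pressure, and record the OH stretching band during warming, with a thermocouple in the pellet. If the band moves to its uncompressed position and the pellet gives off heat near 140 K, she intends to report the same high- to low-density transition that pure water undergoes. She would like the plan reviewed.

Matching the starting and final states and finding a heat release is the customary argument, but it cannot separate an abrupt transition from continuous relaxation. This glass has a compression step, an exotherm near 140 K and an X-ray halo shift almost as large as water's, while apparently only relaxing.

Why so close a likeness? Probably the glass gains mobility at nearly the temperature where water transforms, although a concealed sharp change in water-rich domains is possible. She needs the same measurements either way.

Findings vary between labs, so she should test her glass beside pure water. Anneal each to 175 K at 1.9 GPa, decompress at 140 K to 0.15 GPa, and quench to 77 K. On first heating in a calorimeter at ambient pressure and 30 K/min, look for a separate glass transition near 120 K. A large 140 K step on rescanning cannot decide the matter. She should also collect diffraction patterns during warming.

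If only water has the lower transition and her halo drifts smoothly, she should report probable relaxation. Distinct dense and expanded glass transitions would let her keep her intended claim.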